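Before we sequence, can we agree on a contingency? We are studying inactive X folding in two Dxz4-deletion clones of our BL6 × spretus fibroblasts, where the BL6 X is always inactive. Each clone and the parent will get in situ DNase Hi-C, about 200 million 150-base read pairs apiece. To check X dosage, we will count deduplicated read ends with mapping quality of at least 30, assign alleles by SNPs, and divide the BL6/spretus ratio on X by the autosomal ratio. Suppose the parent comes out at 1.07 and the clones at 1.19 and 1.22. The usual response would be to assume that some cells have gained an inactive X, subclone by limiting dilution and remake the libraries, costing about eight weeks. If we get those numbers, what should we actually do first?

Relative to the parent, the clones would be up by 11% and 14%. With this many reads, counting noise cannot explain that, and mapping bias towards BL6 should be shared by all three lines and largely divided out. An extra inactive X in roughly one cell in eight would fit. However, a gain in the founding cell would nearly double the ratio, so we would need two later gains that happened to reach similar frequencies, or a similar mixture in both clones. That is possible, but we should look at what else has changed.

Our count treats Hi-C reads as a measure of DNA quantity, yet a fragment is counted only if DNase cuts the fixed chromatin and the ends are ligated and recovered. We have deliberately altered the folding of the BL6 X, and only in the clones. If that makes it slightly easier to cut or ligate, its read share could rise with no extra chromosome, and the autosomes would not correct for it. This would also explain why the clones agree. We have not shown that it happens, but if it does, eight weeks of subclone work would give us the same ratios again.

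The clones have also been through a single-cell bottleneck, so they could carry autosomal gains or losses that shift our denominator. A single typical autosome would move it by only about 5%, so we would need several changes, but these are easy to see chromosome by chromosome.

I am confident that these numbers alone would not justify subcloning, though less sure of their cause. We should keep the libraries and first run shallow whole-genome sequencing on purified DNA from all three lines, using pellets saved at the Hi-C harvest and calculating allelic ratios for each chromosome. We subclone only if that confirms an excess of the BL6 X.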